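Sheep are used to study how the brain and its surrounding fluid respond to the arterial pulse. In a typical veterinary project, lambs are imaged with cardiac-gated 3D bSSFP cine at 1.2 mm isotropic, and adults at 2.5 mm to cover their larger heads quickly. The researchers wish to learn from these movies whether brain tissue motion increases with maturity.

Image both ages at 1.2 mm before comparing them by phase-based optical flow. This technique deduces displacement from intensity variation, so large voxels cannot be trusted simply to dilute motion. Those containing both brain and fluid may contribute false movement, making adults seem more pulsatile even with identical matrices and smoothing widths in millimetres. In humans, overestimation can appear above about 1.8 mm, although the evidence is qualitative and the cause uncertain. Check the limit in sheep by imaging one animal repeatedly at both resolutions and weighing the discrepancy against repeatability.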